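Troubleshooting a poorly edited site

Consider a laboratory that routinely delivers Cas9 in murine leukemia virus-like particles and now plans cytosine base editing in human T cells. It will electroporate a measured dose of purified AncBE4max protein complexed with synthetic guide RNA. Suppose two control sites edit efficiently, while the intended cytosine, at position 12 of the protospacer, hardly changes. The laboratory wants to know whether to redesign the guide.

The customary response is to change the guide or enzyme, which can waste effort if too little editor is being delivered. That danger arises when an editor is made in human cells as a fusion to natively encoded murine leukemia virus Gag. Here, however, the editor is purified protein given at a known dose, so no Gag sequence governs its supply. The controls show that it is active, and position 12 lies outside its usual window. Redesign the guide to place the cytosine at about positions 4 to 8.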